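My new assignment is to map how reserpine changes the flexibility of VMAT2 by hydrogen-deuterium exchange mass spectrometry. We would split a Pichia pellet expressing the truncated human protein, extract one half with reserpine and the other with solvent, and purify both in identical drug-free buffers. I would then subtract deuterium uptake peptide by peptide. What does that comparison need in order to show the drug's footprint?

It needs two samples that differ only in bound drug, and splitting the pellet won't guarantee that. Reserpine at extraction drives part of this construct into association with the host's cytochrome c oxidase, and that population comes through purification unliganded. I could end up calling an oxidase contact a drug footprint. Earlier elution would be no assurance of binding or self-association either.

I should split one purified fraction instead, after identifying its proteins by gel and mass spectrometry. One half gets 100 µM reserpine for 2 hours on ice, and the other gets matched solvent. The oxidase-associated transporter binds under these conditions despite having no proton gradient. For oxidase-free VMAT2, the importance of timing is unsettled, but this is the first condition to try.

Since the outcome isn't the same in every lab, I will measure drug per transporter in both halves by LC-MS, after clearing unbound reserpine and correcting for micelles with a competitor-blocked control. Deuterium labeling starts once I have a matched pair with one member empty and the other loaded.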